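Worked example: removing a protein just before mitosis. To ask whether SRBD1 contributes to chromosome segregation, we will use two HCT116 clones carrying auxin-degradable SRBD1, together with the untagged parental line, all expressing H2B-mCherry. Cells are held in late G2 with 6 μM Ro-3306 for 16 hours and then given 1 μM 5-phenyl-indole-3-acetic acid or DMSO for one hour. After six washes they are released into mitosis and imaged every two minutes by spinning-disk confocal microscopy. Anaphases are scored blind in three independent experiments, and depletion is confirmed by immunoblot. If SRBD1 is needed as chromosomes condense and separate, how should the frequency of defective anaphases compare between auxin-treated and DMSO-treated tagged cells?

I first want to know whether the protein will be absent when it matters. With 5-Ph-IAA and its matching TIR1 variant, degradation typically has a half-life of tens of minutes or less, so an hour should remove most SRBD1, and the immunoblot checks that. The six washes remove auxin as well as Ro-3306, which makes me wonder about recovery. However, degraded protein has to be made again. Released cells begin condensing their chromosomes within minutes and reach anaphase in roughly an hour, whereas recovery usually takes several hours. I would expect too little to return to rescue them.

Next I consider the 16 hours of CDK1 inhibition. A long arrest can itself increase lagging chromosomes and bridges, and might make cells more dependent on SRBD1. The DMSO-treated cells undergo the same arrest, though, so that background is already in the comparison. To obscure an effect, it would have to leave most control anaphases defective, while I would expect only a minority. For the entire difference to depend on synchronisation, SRBD1 would have to be dispensable in normal mitosis and become important only after arrest. I cannot strictly exclude that, but nothing here points to it, and it would not reverse the predicted result. Imaging unsynchronised cells that enter mitosis shortly after auxin addition would show how well the effect size generalises.

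If SRBD1 is needed as chromosomes condense and separate, I expect defective anaphases to be clearly more frequent with auxin than with DMSO in both tagged clones, probably appearing as chromatin bridges, lagging chromosomes or failed separation of the chromosome masses. The parental line should show little or no response to auxin. Because depletion begins after bulk DNA replication is complete, that pattern would support a requirement for SRBD1 in late G2 or mitosis.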